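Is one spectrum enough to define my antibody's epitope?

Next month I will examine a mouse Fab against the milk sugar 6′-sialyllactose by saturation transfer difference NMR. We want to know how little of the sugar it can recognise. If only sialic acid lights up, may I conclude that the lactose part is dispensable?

Best answer: Not yet. New Jersey polyomavirus VP1 shows that pattern with 3′-sialyllactose, although galactose contributes nearly a third of the contact area and sialic acid's methyl glycoside is undetectable as a binder at 2 mM. This is unproven for your Fab, so begin by checking. Alongside the parent, measure 2 mM 2-O-methyl-α-Neu5Ac and, separately, 3′-sialyllactose. Spike a blank glycoside sample with the parent to verify that the Fab is active. Keep the linked galactose in your epitope unless the glycoside binds, or both isomers bind and a structure shows only sialic acid contacts.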